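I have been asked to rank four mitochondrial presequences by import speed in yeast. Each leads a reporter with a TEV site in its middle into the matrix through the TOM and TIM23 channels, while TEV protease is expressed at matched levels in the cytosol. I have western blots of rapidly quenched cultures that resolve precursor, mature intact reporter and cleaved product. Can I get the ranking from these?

TOM and TIM23 thread cargo through unfolded, so a bound protease should be left outside. I would distrust these blots for peroxisomes, which admit folded proteins with their partners. There the protease probably rides in and keeps cutting, and I would need to image where the released fluorophore ends up. Here, imported reporter should stay intact, so the blots will do. I will divide mature intact signal by mature intact plus cleaved signal in each lane, check that little precursor remains, and rank the highest fraction as fastest.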